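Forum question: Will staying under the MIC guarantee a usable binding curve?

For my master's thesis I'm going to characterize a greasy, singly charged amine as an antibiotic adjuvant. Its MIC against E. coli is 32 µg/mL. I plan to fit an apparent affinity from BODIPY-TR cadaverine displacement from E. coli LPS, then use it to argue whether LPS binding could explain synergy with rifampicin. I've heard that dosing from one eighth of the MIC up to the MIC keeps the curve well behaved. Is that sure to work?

Best answer: No. That range comes from just two related monocationic α-hydrazido acid amphiphiles with MICs of 4–8 µg/mL, so your amine needs its own check. With those compounds, fluorescence climbs until about the MIC and then drops at two to three times the MIC, even below the critical micelle concentration. If yours does something similar, a fit through the high doses would distort the affinity on which your synergy argument rests.

Run 4, 8, 16, 32, 64 and 128 µg/mL, each with and without LPS. If the LPS curve rises or levels off and the LPS-free signal stays flat, use the whole range. If the signal drops only with LPS, work below the peak. If it also drops without LPS, go lower or switch to another binding assay.

If you can't manage that series, try 4, 8, 16 and 32 µg/mL first and inspect the shape. Show any falling points in your thesis but leave them out of the fit, and don't call a peak saturation. Build your argument on the rising portion.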